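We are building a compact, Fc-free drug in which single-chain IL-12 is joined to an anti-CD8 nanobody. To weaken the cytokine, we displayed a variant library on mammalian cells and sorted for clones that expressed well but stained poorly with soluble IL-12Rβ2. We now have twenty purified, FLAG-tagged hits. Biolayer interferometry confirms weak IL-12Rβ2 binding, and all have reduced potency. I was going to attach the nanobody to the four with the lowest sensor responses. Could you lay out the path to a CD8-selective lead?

Hits like these arise because a sort with one soluble chain rewards any change that disrupts that contact, and your sensor then measures the same contact again. Neither asks whether the protein still binds a T cell. IL-12 is thought to be captured through IL-12Rβ1, so many of your hits may attach normally. A nanobody offers little to a cytokine that is already tethered, just as a full antibody would.

1. Rerank the hits by cell binding before adding the nanobody. Incubate cells carrying both receptor chains with each variant or wild type, starting at 10 pM to 1 µM and making sure wild type plateaus. Detect FLAG by flow, subtract staining of receptor-negative cells, and confirm with activated T cells.
2. Choose variants whose cell binding has largely gone but which signal at high doses. If all twenty bind normally, sort again for reduced IL-12Rβ1 binding, concentrating on p40, and put those hits through step 1. This choice matters more than anything downstream.
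3. Join each finalist to the CD8 nanobody and to an irrelevant one. On CD8-positive reporters, run dilutions covering wild-type through untargeted potency, and calculate EC50(irrelevant) / EC50(CD8-targeted). A value near one means no rescue, however attenuated the variant is.
4. Check that the gain is absent on CD8-negative reporters and is progressively removed by free nanobody.
5. Combine equal numbers of dye-marked CD8-positive and unmarked CD8-knockout activated T cells. After 30 minutes, targeting should increase phospho-STAT4 over the control only in marked cells.
6. Quantify CD8 and IL-12 receptors with saturating antibodies and calibration beads, and compare the reporter's ratio with that of tumor-infiltrating T cells.

Support for this ranking comes from very few designs, aimed at PD-1. Carrying one normal cell binder through step 3 will show whether it holds in your format.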